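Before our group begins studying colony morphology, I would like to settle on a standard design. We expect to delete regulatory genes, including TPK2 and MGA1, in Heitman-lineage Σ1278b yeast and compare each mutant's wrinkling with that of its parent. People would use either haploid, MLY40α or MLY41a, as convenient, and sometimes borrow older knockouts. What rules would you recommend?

A knockout's appearance reflects the deletion together with every mutation its parent already carried. MLY40α carries a premature stop in RIM15. In these haploids, RIM15 loss has little effect alone but deepens the otherwise faint smoothing from deleting TPK2 or MGA1, so even the correct parental control misleads.

Build new knockouts in verified MLY41a, which has intact RIM15, and match controls for ploidy and mating type. For borrowed strains, sequence RIM15 position 1216 in mutant and parent. Accept pairs that both read G. If either reads T, compare parent and knockout with and without intact RIM15, in one mating type, after six days together on yeast extract and peptone agar with 0.5% glucose. Where the defect shrinks, report an interaction.

*How much can we trust the switch to intact RIM15, and what if a mutant stays just as smooth?*

It removes this interaction, but leaves other background effects in place, so name the strain in your conclusions. An unchanged defect means that RIM15 was not inflating it. In that case, keep the original result and report it.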